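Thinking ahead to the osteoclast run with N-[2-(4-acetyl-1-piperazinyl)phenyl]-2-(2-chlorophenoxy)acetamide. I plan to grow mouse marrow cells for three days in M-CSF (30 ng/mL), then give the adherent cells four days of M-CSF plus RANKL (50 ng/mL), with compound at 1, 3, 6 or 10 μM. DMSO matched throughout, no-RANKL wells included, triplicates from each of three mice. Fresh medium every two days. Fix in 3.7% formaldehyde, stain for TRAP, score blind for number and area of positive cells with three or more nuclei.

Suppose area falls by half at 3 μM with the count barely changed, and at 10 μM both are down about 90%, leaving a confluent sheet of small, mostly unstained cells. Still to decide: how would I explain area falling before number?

Picture a precursor meeting RANKL. Over roughly two days it builds up NFATc1 and turns on TRAP and its fusion machinery. Around the medium change it starts finding partners, and over the last two days it fuses repeatedly and spreads. It enters your count at three nuclei and earns nothing more for reaching thirty, although its area grows enormously. If the compound weakens or slows that programme, the cell can still clear the threshold while missing the later fusions. Fewer mergers between existing osteoclasts also leave more separate objects, which props up the count.

Could the cell simply be sick? It sits in compound for four days, with a fresh dose halfway, and losing neighbours would deprive it of partners. But explaining a 90% fall that way would take substantial cell loss, and at 10 μM you have a confluent sheet. That looks like macrophages still responding to M-CSF while failing to respond to RANKL, so general toxicity is unlikely.

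Could it be past its peak when fixed? Large mouse osteoclasts die soon after maturing, but four days with refeeding is a normal endpoint, and the brief wait during a medium change is shared by all wells. Early death would also mainly remove the giant cells in your vehicle wells, shrinking the area difference you see.

I would explain the result as graded inhibition of differentiation, with area the more sensitive measure. At 3 μM, about as many cells reach three nuclei, but they average half the size, most likely through fewer fusions. At 10 μM, most never become TRAP-positive, which points to a block upstream of fusion, so you needn't invoke a separate fusion-specific action. Count nuclei per osteoclast in the same wells: I expect fewer at 3 μM, whereas unchanged numbers would point to reduced spreading.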